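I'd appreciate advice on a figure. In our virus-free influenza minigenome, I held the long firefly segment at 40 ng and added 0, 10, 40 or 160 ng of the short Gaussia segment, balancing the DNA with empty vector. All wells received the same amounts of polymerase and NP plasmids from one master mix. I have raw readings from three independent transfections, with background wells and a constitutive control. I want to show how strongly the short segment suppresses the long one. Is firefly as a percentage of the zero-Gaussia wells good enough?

Yes, that percentage answers your question. Extra care is needed when support plasmids differ between conditions, because more polymerase without more NP can depress the firefly-only reference and make competition look milder while light output falls. Your wells all share one support mix, so the same reference applies to every dose.

Subtract background from the firefly readings. Within each transfection, calculate 100 × (firefly at a given Gaussia dose / mean firefly with no Gaussia segment). Plot the three independent values and their mean against the amount of Gaussia plasmid. A value of 100 means no suppression, and lower values mean stronger suppression.

Make the usual checks that replicates agree, that the constitutive control is steady, and that the lowest firefly readings remain above background. Do not divide by Gaussia, since you changed its dose deliberately.

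You do not need additional wells with extra NP or polymerase for this figure. State the support amounts in the legend, because the strength of suppression you report applies to that recipe.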